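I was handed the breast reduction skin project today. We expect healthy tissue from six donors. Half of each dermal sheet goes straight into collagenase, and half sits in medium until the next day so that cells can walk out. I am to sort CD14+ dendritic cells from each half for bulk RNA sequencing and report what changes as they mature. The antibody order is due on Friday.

The CD14+ cells that leave healthy dermis are essentially just the CD1c+ dendritic-like ones. A digest also releases CD14+CD1c− macrophages, which have little CCR7, normally stay put, and survive an autofluorescence exclusion. So I need CD1c on that order, and **I need to sort CD14+CD1c+ cells from both halves**.

Otherwise, macrophage genes would seem to switch off. With macrophages contributing a fraction f of digest RNA, a constant dendritic-specific transcript would also seem to climb by 1/(1−f). At one half, I would report a doubling that never happened. Dumping CD1c+ cells as cDC2 would be worse still, since I would lose the very cells that migrate.

I will work in this order.

1. I will test a type IV collagenase for marker preservation and pilot the yield, since double positives are scarce.
2. I will take live CD45+HLA-DR+CD3−CD19− singlets, then drop autofluorescent macrophages and XCR1+ cDC1.
3. On CD14 versus CD1c, I will collect double positives and leave the CD14−CD1c+ cDC2. Each half gets its own fluorescence-minus-one controls, and dim cells count because CD1c slips in culture.
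4. I will save the digest's CD14+CD1c− cells as a reference. If my downregulated genes resemble them, I will suspect contamination.
5. I will check that fresh targets are CLEC5A-high, lack surface DC-SIGN and carry less Siglec-1 than macrophages. Lectins stay out of my gates because several drop on emigrants.
6. I will read CD80 and CD86 for maturation without gating on them. Surface CD83 may never appear.

Other groups' findings are mixed, and the evidence for retention and stable CD1c is thin. I should digest the leftover dermis to see whether CD1c− cells really stayed, and culture both fresh subsets for 24 hours to see whether negatives turn positive.

Even then, digestion may start maturation and narrow my contrast, and I cannot separate maturation from other culture effects.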